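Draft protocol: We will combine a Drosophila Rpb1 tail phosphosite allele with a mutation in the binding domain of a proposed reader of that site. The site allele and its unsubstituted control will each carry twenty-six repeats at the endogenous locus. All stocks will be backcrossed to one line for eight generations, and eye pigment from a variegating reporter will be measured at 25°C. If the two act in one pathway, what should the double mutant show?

Comments: Background modifiers are the usual fear with variegation, but your backcrossing largely deals with them.

What remains is that the reference allele is itself a reduced version of the gene. A system can absorb such a reduction, and even a further insult, yet give way at the third. Controls carrying fewer changes cannot reveal that.

Flies normally have over forty repeats. A shared pathway would ordinarily make the double resemble the stronger single, but on your tail it could be much more severe, and you would wrongly reject the reader model. Fission yeast Spt5 behaves this way with its partner Prf1. Whether fly Rpb1 does is an open question, so I can't promise either result with twenty-six repeats.

The shortened array is an extra mutation, capable of turning epistasis into strong synergy. Neither a normal-looking control nor matching site-mutant phenotypes at two lengths would exclude that. Amend the protocol as follows.

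1. Synthesize a native-length tail with the site substituted throughout, and place it at the endogenous locus.
2. Generate all eight combinations of length, site and reader genotype.
3. Measure pigment in independent crosses, and assess the interaction within each length, with uncertainty.
4. Assign the pathway from the native-length flies. If synergy appears only on the short tail, conclude that length buffers the combined defect.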